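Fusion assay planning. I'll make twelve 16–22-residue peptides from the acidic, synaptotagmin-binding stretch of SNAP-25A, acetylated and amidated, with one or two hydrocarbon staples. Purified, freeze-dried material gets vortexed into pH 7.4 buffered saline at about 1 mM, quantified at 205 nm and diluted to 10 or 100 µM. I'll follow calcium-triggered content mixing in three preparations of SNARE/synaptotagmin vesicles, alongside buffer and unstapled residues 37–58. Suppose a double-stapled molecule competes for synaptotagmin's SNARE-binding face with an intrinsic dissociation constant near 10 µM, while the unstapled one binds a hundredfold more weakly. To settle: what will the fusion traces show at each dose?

With peptide in excess over synaptotagmin, a 10 µM dissociation constant gives about 50% occupancy at 10 µM and 91% at 100 µM. The unstapled peptide, binding near 1 mM, gives about 1% and 9%.

Two staples add a hydrophobic surface, so aggregation could leave less free monomer than the 205 nm reading implies. However, erasing the high-dose effect would require well over 90% to be unavailable. These short, acidic peptides carry net negative charge at pH 7.4, which favours dissolution and discourages binding to anionic membranes, so a loss that large is unlikely.

Competition from SNAREs concentrated at the vesicle contact could also weaken inhibition. The native interaction is weak and reversible, and peptide can bind before docking, so inhibition remains likely, although occupancy will not translate directly into percentage block.

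The double-stapled peptide should give a smaller, slower calcium-triggered rise in content mixing, with partial inhibition at 10 µM, roughly up to half, and strong but probably incomplete inhibition at 100 µM. The unstapled traces should overlap buffer at 10 µM and lie at most slightly below it at 100 µM.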